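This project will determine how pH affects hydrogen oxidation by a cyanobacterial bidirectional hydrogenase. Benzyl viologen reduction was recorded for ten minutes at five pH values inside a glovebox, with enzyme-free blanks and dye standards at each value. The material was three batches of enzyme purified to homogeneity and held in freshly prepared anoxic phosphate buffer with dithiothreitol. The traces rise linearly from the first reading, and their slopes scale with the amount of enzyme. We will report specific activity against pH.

We first considered whether sample preparation could be suppressing the rates. That concern arises with cleared crude extracts, which can lose activity even in a glovebox, probably because they carry small inhibitors or residual oxygen. Such extracts call for anoxic desalting followed by 2.5 mM reduced glutathione. Our enzyme has already been separated from the cell's small molecules and sits in a defined reducing buffer. We will therefore analyze the existing measurements as ordinary initial rates, with no further treatment.

For each well, we will fit a straight line across the ten minutes and subtract the slope of the matching blank. We will multiply this corrected slope by the volume in mL, then divide by the absorbance per mM of reduced dye, the milligrams of enzyme, and two electrons per H₂. The result is in µmol H₂/min/mg.

Replicate wells will be averaged within each batch. We will plot the mean and standard deviation across batches at each pH, stating the hydrogen and dye concentrations because they may not be saturating.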